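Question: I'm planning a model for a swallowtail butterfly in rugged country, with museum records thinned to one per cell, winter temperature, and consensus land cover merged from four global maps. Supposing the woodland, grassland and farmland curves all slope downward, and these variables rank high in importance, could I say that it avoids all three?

Best answer: Your predictors can each reach the same value by two routes, and when that happens, one route gets mistaken for the other. Psychologists meet this when they count low-value choices as exploration: once rewards switch, simply clinging to an old favourite raises the count.

Here a low woodland value can mean few trees or source maps that conflict. Conflict dilutes whichever class is really present, so a butterfly from hard-to-map slopes could appear to reject its own habitat. Importance rankings won't expose that.

Because consensus scores combine cover and agreement, three falling curves should make you suspect classification uncertainty. Find the top class value for every pixel, using all land classes and no open water, and map it next to suitability. Compare your records with background points too. If suitable places score low, hold back on both avoidance and edge preference until independent imagery shows what grows there.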